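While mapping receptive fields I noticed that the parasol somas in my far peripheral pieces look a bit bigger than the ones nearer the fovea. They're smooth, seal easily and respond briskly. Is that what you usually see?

Yes, that's the normal pattern. Parasol somas get larger with distance from the fovea, as cell density falls and each cell's dendritic tree covers more retina. The soma grows proportionally much less than the dendritic field, so "a bit bigger" is just what you'd expect. Smooth cells that seal easily and respond briskly sound healthy. Swollen ones tend to look ballooned or grainy, with a conspicuous nucleus, and respond poorly.

Your maps should show the same trend, with larger receptive field centers in the far peripheral pieces. Expect some scatter, since On parasols tend to have somewhat larger fields than neighboring Off parasols, and temporal cells are generally larger than nasal cells at the same distance from the fovea.

It's worth noting each piece's quadrant and distance from the fovea as you cut it, because that's hard to reconstruct later and lets you compare cells at matched locations. For the peripheral cells, make sure the stimulus still covers the surround. If you map with checkerboard noise, you can also use coarser squares out there, keeping about four or five across the center, to get a clean map sooner.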